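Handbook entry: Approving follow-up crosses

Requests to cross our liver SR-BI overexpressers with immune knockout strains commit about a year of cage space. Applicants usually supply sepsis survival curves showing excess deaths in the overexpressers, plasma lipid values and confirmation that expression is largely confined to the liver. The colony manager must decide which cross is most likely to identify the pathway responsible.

1. Request resting adrenal lipid staining and septic corticosterone for both genotypes first. Hepatic overexpression can strip the adrenals of HDL-derived cholesterol and weaken their stress response despite negligible local expression, so a cross might chase an endocrine problem.

2. Require survival with steroid replacement and with vehicle in every genotype, since untreated curves cannot implicate innate immunity.

3. Assess benefit within each genotype, because harm to wild-type mice can also erase the difference.

4. Defer crosses if rescue, lipid and hormone results together implicate the adrenals. Absent rescue, other pathways merit the cages.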